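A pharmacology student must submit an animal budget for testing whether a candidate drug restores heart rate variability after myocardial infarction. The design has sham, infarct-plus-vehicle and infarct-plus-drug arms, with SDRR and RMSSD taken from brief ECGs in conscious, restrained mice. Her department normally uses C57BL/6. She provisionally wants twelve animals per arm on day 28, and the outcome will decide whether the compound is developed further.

**1. Most people would begin by costing 36 C57BL/6 mice plus spares. Why might that sink a useful drug?**

A rescue requires a deficit. Under restraint, this strain's variability is already so low that infarction hardly reduces it. C57BL/6 × 129 F1 hybrids have three to four times as much, and infarction can remove about 60–80% of it.

**2. What should she budget instead?**

She should cost hybrids, expecting roughly half to survive infarction. At 2.5 males or two females per survivor, six survivors of each sex require 15 males and 12 females in each infarct arm. Shams and pilot animals are extra.

**3. What must she verify before committing?**

Laboratories disagree, so she needs her own ten-minute baselines from both backgrounds after the planned acclimatisation. Hybrids should be severalfold more variable, and the difference should be gone ten minutes after intraperitoneal atropine (0.5 mg/kg) and propranolol (1 mg/kg). She then recalculates group size from the baseline spread, assuming a smaller deficit and only partial rescue.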